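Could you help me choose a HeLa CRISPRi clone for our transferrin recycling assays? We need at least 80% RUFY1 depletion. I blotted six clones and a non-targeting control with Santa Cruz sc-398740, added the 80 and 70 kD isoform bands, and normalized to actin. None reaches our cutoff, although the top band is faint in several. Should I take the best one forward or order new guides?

Rescore your clones before ordering anything. In HeLa, this antibody's 70 kD band is non-specific and persists when RUFY1 is depleted. If it supplies half your control sum, even complete silencing would score as 50%.

Box just the 80 kD band, subtract background sampled clear of both bands, and divide by actin. Calculate depletion as 1 − (clone ratio / control ratio), and shortlist clones reaching 0.8. Record this as long-isoform depletion. Before claiming loss of total RUFY1, test those clones with an antibody validated for both isoforms.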